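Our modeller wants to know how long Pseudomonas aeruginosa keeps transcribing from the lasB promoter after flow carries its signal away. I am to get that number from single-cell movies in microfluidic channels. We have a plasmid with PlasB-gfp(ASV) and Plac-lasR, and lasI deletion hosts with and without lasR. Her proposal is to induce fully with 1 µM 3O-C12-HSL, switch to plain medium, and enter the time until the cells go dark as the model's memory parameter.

Time to darkness includes the lifetime of GFP that has already been made. In this host, the ASV variant can have a half-life of roughly six hours, so I could hand her many hours of apparent memory even if transcription stopped at once. This does not hold in every lab, and the evidence is thin enough that I should verify each piece here.

1. I need a working receptor. Plac-lasR may contribute no detectable activity, so I will choose ΔlasI with chromosomal lasR intact. I will compare both hosts after about six hours with solvent or 1 µM signal. The lasR deletion is acceptable only if complementation works, if necessary from another validated promoter.

2. I need to establish what full induction means. Sensitivity differs widely, and 1 µM might be partway up our curve. I will test solvent and log-spaced doses from about 1 nM to at least 10 µM, confirm that the top is flat, and fill in around the midpoint.

3. I will start from uninduced exponential cells and film for at least six hours, checking that low and high doses have settled. I will record intensity as well as fraction ON, which tops out earlier.

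4. I will measure decay separately by moving induced cells into nutrient-free, signal-free buffer. Fitting F(t) = A·exp(−kt) + background gives k and the half-life, ln(2)/k.

5. I will measure growth rate µ at each dose and after washout. If production stops immediately, GFP concentration should halve every ln(2)/(k + µ).

6. I will film the washout overnight, or longer if needed, because resetting can take much longer than the rise. Using background-subtracted fluorescence per unit cell volume, C, I can estimate production as dC/dt + (k + µ)C.

What she needs is the time over which that production falls. I will flag that GFP maturation adds a lag and that decay in buffer may differ from decay during growth. If degradation and dilution explain the whole decline, I will report no resolvable memory.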